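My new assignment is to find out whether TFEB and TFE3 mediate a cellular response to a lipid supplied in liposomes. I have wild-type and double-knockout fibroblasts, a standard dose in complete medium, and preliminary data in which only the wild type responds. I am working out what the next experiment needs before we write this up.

I cannot call this protection until I know the lipid gets in. Even fed, these knockouts can accumulate less dextran and no detectable liposomal cholesterol. Results elsewhere conflict, so I will check ours first.

I will measure cargo in washed cells across doses and times, including early ones, as treated minus vehicle content per milligram of protein. Then I will pick each line's concentration to match that load and compare responses at one duration. A persisting difference supports a downstream role, while a vanishing one suggests delivery. Without overlapping loads, I cannot decide.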